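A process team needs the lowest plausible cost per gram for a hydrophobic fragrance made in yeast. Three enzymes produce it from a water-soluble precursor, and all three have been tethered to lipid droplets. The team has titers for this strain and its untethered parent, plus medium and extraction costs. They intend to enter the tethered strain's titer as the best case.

Cost per gram falls as titer rises. An anchored step's rate is roughly its bound enzyme count times turnover per enzyme. If surface is limited, the sum of each count times its footprint cannot exceed that area, so extra anchors can displace the most useful enzyme. Turnover depends on reaching substrate, so oily substrates and orientation matter. Therefore, screen anchors singly, starting with the enzyme whose substrate most prefers oil, facing both inward and outward. Combine only winners. Evidence for a penalty varies between labs, so measure combinations against the best single fusion, and cost whichever produces most.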